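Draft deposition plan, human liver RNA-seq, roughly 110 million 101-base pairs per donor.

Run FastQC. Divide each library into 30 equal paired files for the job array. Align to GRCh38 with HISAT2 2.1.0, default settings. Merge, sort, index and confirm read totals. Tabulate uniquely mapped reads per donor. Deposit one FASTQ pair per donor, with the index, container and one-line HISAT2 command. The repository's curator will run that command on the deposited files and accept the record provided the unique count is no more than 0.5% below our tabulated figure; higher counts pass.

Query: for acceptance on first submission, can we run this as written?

The curator will use your reads, index and container, so version differences are covered, and checking totals should catch a lost chunk. Random tie breaking mostly changes where a multimapper is placed, which hardly affects the unique count. The remaining difference is that you align about 3.7 million pairs at a time, while the curator aligns 110 million together.

That would be harmless if each read were aligned independently. By default, though, HISAT2 remembers splice sites discovered from earlier reads and uses them on later ones. Each of your jobs starts that collection afresh, whereas the curator's keeps growing through thirty times as much data.

Does that work in your favour? Extra junctions rescue some reads with short overhangs, and a higher count passes. But they also offer competing placements to reads that were previously unique. In liver, a few transcripts such as albumin take a large share of the reads. Their real junctions should be learned early even in a small chunk, while rare and spurious ones keep accumulating exactly where many reads can be affected. I therefore think the full run could lose more unique reads than it gains. I am confident the two procedures differ, and less sure of the net loss, but exceeding 0.5% is quite plausible.

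So I would not run it as written. Align each donor's intact FASTQ pair, in its deposited read order, with the exact container and command the curator will use, including thread count, and tabulate from that output.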